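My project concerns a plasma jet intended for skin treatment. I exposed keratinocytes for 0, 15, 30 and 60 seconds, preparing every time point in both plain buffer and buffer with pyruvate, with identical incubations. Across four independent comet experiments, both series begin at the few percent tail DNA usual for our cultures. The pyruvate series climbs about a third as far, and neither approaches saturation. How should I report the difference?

You can report it as protection of roughly two thirds. I would hesitate only if the additive's effect on unexposed cells were unknown or large. Some scavengers protect naked DNA yet injure cells: carboxy-PTIO can produce around 60% comet damage in lymphocytes before the plasma is switched on, and the score then stays put. Experience with other cells and assays is mixed, so check afresh whenever you change compound or cell type.

Your zero-second samples already answer that concern. They spent the same time in pyruvate and stayed at normal background, so go ahead with your analysis.

Show both raw curves. For each experiment and exposure, divide the increase above zero seconds in pyruvate by the corresponding increase in buffer, and subtract that ratio from one. Give the mean and variation for each duration separately, because pyruvate's protection can fade as exposure lengthens.

Describe the outcome as consistent with a contribution from hydrogen peroxide. Since pyruvate has other targets, measuring peroxide in the exposed buffer would strengthen the claim.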